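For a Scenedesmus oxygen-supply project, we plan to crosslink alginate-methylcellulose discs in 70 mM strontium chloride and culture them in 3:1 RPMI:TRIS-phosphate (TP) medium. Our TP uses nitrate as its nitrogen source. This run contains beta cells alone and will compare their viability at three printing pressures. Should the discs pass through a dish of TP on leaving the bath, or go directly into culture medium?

Ammonium toxicity is the common concern with algal media, but your nitrate recipe avoids it.

A direct move from crosslinker to culture medium can matter when the cells belong in a very different medium, as they may look fine and die later. Printed Scenedesmus can do this after going from strontium into an RPMI blend. For unknown reasons, five minutes in TP prevents it, though a rinse hardly helps.

That loss requires algae in the print, however, and this run has none. Beta cells reportedly tolerate the soak, but its purpose is to save their partners. Take your second option: crosslink for ten minutes, remove the strontium and add culture medium directly.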